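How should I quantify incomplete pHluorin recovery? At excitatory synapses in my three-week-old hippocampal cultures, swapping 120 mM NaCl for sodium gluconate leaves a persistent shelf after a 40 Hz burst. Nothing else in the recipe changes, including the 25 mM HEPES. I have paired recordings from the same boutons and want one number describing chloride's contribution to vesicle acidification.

Most people would report the shelf height, trusting the unchanged HEPES as a control. However, chloride removal itself makes final vesicle pH depend on enclosed buffer. Your shelf may vanish with 5 mM HEPES, or with methanesulfonate at 25 mM.

Test all three anions at both HEPES concentrations. In each, apply pH 5.25 MES saline as the burst ends and fit the decay of the unquenched fluorescence. If the shelf comes and goes while both substitutes consistently lengthen that time constant, the fold slowing is the number to report for chloride.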